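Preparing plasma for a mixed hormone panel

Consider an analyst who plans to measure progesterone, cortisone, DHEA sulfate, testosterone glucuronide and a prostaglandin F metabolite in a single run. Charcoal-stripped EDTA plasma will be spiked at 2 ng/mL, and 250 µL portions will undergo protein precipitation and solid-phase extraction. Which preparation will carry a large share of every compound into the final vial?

The plasma should be digested before it is precipitated. In spiked, stripped plasma, brief treatment with proteinase K gives higher recovery than direct precipitation. Phosphoric acid, the customary means of releasing bound analytes, gives lower recovery. Digestion may free compounds that would be trapped in the pellet, although the accompanying calcium and warm shaking could instead be responsible. The procedure works in either case, returning on average roughly three quarters or more of each class.

After mixing in internal standards, add 5 µL proteinase K (20 mg/mL) and 5 µL 0.25 M calcium chloride to each portion. Shake at 2000 rpm for 15 minutes at 37 °C. Precipitate with 125 µL 0.1 M zinc sulfate and 250 µL cold methanol, then shake and centrifuge in the cold.

Because excess methanol weakens retention of polar compounds, dilute 375 µL supernatant with 225 µL water, giving about 25% methanol. Load this onto 10 mg conditioned HLB sorbent, wash with water and then 5% acetonitrile, and elute with acetonitrile for drying and reconstitution.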